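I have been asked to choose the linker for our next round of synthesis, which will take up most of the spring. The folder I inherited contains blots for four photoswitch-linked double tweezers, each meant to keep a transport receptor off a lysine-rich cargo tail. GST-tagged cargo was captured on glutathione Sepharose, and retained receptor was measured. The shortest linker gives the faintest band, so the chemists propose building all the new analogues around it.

Before choosing a linker, I need a trustworthy ranking. These tweezers can stick to the resin, hiding inhibition, so that faint band might simply identify the least sticky compound. I will compare all four in solution by fluorescence anisotropy. I'll mix 50 nM labelled tail peptide with 20 µM tweezer first, since a tight complex may resist displacement, then titrate receptor while holding both concentrations constant. Dividing each fitted apparent KD by the solvent value gives its shift. Synthesis should follow the largest reproducible shift, with unresolved linkers staying in contention.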